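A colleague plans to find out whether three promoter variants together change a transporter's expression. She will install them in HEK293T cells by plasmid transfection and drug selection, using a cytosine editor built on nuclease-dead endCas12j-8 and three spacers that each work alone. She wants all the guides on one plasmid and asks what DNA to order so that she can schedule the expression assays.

The order can be short: one U6 promoter followed by the three spacers, each preceded by a direct repeat. She might expect to need tRNAs or ribozymes between guides, because Cas12j processes arrays in vitro through the RuvC site that her editor has inactivated. Yet in transfected HEK293T cells, this editor edits all three targets without those extra parts, even with no ribozyme at the end. She should order the bare array, adding one terminal HDV ribozyme if she wants her assays to rest on the layout known to edit about as well as separate guides.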